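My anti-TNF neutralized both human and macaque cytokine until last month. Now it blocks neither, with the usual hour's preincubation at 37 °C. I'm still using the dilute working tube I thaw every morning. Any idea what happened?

Your working tube has probably lost activity from repeated freezing and thawing. Dilute antibody is especially prone to aggregation and sticking to plastic, and losing both species together fits that.

Make a fresh dilution from the concentrated stock, ideally an untouched aliquot, and titrate it beside the old tube against your usual TNF dose. Include cells alone, antibody alone and a TNF dose response. If the fresh dilution neutralizes, discard the old tube.

If both fail, look at the TNF curve. New cytokine lots or more sensitive cells could have left you with a saturating dose, so reset it to about 80% of the maximal response. If cells die or signal without TNF, thaw an early passage into fresh medium and test for mycoplasma. If those controls look normal, suspect the antibody stock and replace it. Adalimumab or etanercept makes a useful positive control.

From now on, freeze single-use aliquots at 0.5 to 1 mg/mL or higher, avoiding frost-free freezers. A thawed aliquot kept sterile will generally last a few weeks at 4 °C, and you can dilute it on the day in complete medium or buffer with 0.1% BSA.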